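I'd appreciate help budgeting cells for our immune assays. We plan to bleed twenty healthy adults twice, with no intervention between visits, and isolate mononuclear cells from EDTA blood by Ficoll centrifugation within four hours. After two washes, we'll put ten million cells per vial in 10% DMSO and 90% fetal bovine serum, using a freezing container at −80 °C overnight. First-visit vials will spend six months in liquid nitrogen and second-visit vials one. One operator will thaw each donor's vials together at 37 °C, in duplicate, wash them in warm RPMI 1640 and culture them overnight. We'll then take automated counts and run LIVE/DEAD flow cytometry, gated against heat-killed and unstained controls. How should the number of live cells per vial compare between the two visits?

Let's start with ten million cells and follow the losses. As rough estimates, freezing, thawing and washing leave us six to eight million live cells. Overnight culture removes perhaps another 10 to 30% through delayed apoptosis and monocyte adherence, leaving about four to seven million. Both visits incur these losses equally, and they also share the same anticoagulant, processing window and night at −80 °C.

What differs is five months of storage, so could the older cells keep deteriorating? To lose even an extra 10%, we would need about 2% to die each month. But liquid nitrogen is at −196 °C, and a well-maintained vapor phase is below about −150 °C. Both are colder than the glass transition, roughly −120 to −130 °C, below which diffusion and degradative chemistry effectively stop. We are setting five months against a useful storage life of many years, so that loss should be negligible.

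We might also wonder about the older vials experiencing more rack retrievals. A vial starting at −196 °C must warm by some 65 degrees to approach the glass transition. Inside a box, that generally takes minutes, whereas an ordinary retrieval takes tens of seconds. Routine access should therefore contribute much less than the roughly 10 to 20% variation we might see between separate bleeds and preparations. Thawing each donor's vials together removes thaw day as a further difference.

We should expect essentially the same number of live cells per vial from both visits, with no extra allowance for six months of storage. We can budget roughly five million live cells per vial after the overnight rest, or four million for a conservative plan. Duplicate vials then give us about eight to ten million per donor per visit. At roughly one to two million mononuclear cells per milliliter of blood, a 25 to 30 mL draw should usually fill those two vials.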